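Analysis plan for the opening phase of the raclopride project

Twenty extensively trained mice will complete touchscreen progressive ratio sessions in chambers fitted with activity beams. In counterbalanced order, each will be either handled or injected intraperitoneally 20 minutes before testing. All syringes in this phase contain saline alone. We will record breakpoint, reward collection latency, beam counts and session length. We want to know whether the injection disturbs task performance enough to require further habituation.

Stable performance can conceal reduced spontaneous movement when a dopamine antagonist is present, because practised responses may withstand blockade better. These mice receive only saline, so there is no blockade, and the task measures answer our question directly.

We will calculate injected minus handled differences in breakpoint and median collection latency for each mouse, and report their means with 95% confidence intervals. If both intervals lie within tolerances set beforehand, we will conclude that injection leaves performance acceptably stable and proceed. Otherwise, we will extend habituation and repeat the comparison.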